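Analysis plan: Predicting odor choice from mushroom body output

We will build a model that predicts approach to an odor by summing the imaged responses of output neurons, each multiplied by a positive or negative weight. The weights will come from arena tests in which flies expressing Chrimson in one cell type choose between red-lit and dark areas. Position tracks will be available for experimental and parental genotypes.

Each weight will rest on an intensity series, starting with 1, 5, 10, 20 and 50% of maximum. In MBON-γ2α′1 and MBON-β′2mp, the effect of activation on preference reverses between dim and bright light, so one setting could build an arbitrary sign into the model. The series will show whether our other cell types behave similarly, which is currently unknown.

At each intensity, the effect will be experimental preference minus parental control preference at that same intensity. Matching is necessary because controls move away from very dim red light and toward brighter light. We will document irradiance at the fly, pulse pattern and duration. Conditions that impair walking will be reported but will not contribute to weights.

Differences among intensities will be assessed through the genotype-by-dose interaction, and isolated effects will be replicated in a new cohort. Before assigning a zero weight, we will verify opsin function.

All intensities will be shown. Cells with a consistent direction will receive that sign for the tested range. For cells that reverse, we will assign no fixed sign and report predictions under both.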